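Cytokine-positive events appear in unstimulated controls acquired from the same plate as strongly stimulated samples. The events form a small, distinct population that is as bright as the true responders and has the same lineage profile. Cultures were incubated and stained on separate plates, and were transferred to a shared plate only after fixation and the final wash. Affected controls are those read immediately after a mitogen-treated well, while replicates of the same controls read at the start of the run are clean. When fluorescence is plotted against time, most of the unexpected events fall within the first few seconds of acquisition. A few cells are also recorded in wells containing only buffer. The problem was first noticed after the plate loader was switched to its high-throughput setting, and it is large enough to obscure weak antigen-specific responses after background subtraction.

This is sample carryover in the plate loader. Cells from the mitogen well remain in the probe or tubing and emerge at the start of the next acquisition. The order dependence, early events and cells in buffer wells all agree, and the high-throughput setting has probably reduced rinsing. Even 0.1% carryover from a sample with 50% responders adds about 0.05%, enough to mask a weak response.

For the next run, I would make these changes:

1. Return to standard mode and increase washing. Start with two or three rinses between wells, or a wash volume near the top of the loader's range.
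2. Read unstimulated controls first, antigen-stimulated samples next, and all mitogen wells last. Check whether the loader travels by row, column or in a serpentine pattern.
3. Put one or two buffer wells after any strong sample, including strong antigen responders. Fill them with more than the aspiration volume so that the probe does not draw air.
4. Verify the fix with a mitogen well followed by three buffer wells, then another mitogen well followed directly by an unstimulated control. Aim for essentially no cytokine-positive cells in the blanks and a control that matches its start-of-run replicate.

If carryover persists, run the manufacturer's cleaning cycle, rinse thoroughly with water, and check that the wash station fills and drains. Worn tubing or a damaged probe may need servicing. Meanwhile, acquire critical samples in tubes with a rinse between them.

For the existing experiment, reacquiring leftover cells is best, preferably from wells the probe has not entered, since it may also have deposited cells there. Otherwise, gate out the first few seconds, choosing the cutoff from the buffer wells and applying it to every sample. Check that the trimmed controls match the clean replicates before subtracting background. Review antigen wells that followed mitogen wells too, because carryover there creates false positives, and repeat any borderline result that depends on the time gate.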